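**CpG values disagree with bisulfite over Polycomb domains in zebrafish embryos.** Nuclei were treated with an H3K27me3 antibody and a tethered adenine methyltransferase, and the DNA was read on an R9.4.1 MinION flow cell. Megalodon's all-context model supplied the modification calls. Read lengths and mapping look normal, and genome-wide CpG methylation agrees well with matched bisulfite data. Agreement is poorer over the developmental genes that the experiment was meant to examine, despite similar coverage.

**Likely cause.** Those domains hold the most added 6mA, which alters the current around neighbouring CpGs. Megalodon's joint model handles this badly, while the largely unlabelled remainder of the genome keeps overall agreement high.

**Remedy.** Return to the raw signal and replace the CpG calls with those of a hidden Markov model caller. Nanopolish stays accurate even though it does not model 6mA, and nanoHiMe also works. After Guppy high-accuracy basecalling and minimap2 alignment, run `nanopolish index` and `nanopolish call-methylation`. Accept log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, discarding anything between.

Detect the label in its own pass over roughly 50-bp windows, preferably with nanoHiMe. Averaging your existing Megalodon adenine probabilities per window is also acceptable. Tune the cutoff against an IgG sample, then merge by read and coordinate.

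**Confirmation.** This behaviour has not been widely tested, and the direction of error is unsettled. Repeat the bisulfite comparison within and beyond the domains, looking at mean signed difference alongside correlation.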